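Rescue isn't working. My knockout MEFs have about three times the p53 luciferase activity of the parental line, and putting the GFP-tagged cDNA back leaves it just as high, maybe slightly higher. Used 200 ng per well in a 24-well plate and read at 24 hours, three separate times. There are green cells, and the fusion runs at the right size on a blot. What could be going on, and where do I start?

I'd first suspect the transient transfection. MEFs transfect unevenly, and DNA delivery and overexpression can themselves activate p53, masking rescue. If your reporter is integrated, untransfected cells will also swamp the signal from the green minority. Even with a cotransfected reporter, 24 hours may be too early for p53 activity to settle.

Next comes the tag, since a fusion can be full length yet inactive. The other serious possibility is that the difference is unrelated to your gene. MEF lines often lose p53 function during immortalization, so your parental line may be the abnormal one.

Start with one plate comparing GFP alone, the fusion and untagged cDNA at 20, 60 and 200 ng in both lines. Keep total DNA constant, normalize to Renilla, and read at 48 and 72 hours. Add wells treated overnight with 10 µM nutlin-3, and check endogenous Cdkn1a and Mdm2 mRNA in untransfected cells.

Rescue at lower doses or later times points to the assay conditions, while rescue only with untagged cDNA means moving or dropping the tag. If the parental line barely responds to nutlin, sequence its Trp53 before comparing further.

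Failing that, use low-level lentiviral expression and assay the pool a week after selection. If that also fails, test independent knockouts or acute knockdown in early-passage MEFs before attributing the phenotype to your gene.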